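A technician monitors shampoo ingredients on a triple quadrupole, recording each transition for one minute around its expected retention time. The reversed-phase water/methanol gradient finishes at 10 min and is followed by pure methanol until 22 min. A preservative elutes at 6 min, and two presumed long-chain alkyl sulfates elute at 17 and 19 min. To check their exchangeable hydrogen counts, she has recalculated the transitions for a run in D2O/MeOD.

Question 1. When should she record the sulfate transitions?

She should record from 8 min, before the gradient finishes, until past their usual times, because they may or may not move.

Question 2. Why would the existing windows fall short?

In deuterated eluents, long-tailed surfactants from the methanol hold can arrive up to about ten minutes early, as sharper peaks near the gradient's end. Narrow windows would record only baseline.

Question 3. Where should she look first?

She should inspect 10–13 min. Evidence beyond one column type is lacking, so she should run surfactant standards in both eluents before narrowing anything.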